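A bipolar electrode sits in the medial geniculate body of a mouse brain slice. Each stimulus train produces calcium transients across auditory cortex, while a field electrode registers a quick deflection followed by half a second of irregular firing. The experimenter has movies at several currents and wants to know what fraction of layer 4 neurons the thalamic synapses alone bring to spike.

Each movie contains directly driven cells plus cells recruited by network bursts, or UP states, and imaging is too slow to separate them. Lowering the current isolates the first group only if its threshold is lower. Often the reverse holds, although evidence is sparse and you should compare thresholds yourself.

It follows that the input must stay strong while the network is quieted. Choose a current that consistently triggers UP states in normal ACSF but never in high-divalent ACSF. Verify that the early field deflection is preserved, indicating intact thalamic input, and count responders in high divalents.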